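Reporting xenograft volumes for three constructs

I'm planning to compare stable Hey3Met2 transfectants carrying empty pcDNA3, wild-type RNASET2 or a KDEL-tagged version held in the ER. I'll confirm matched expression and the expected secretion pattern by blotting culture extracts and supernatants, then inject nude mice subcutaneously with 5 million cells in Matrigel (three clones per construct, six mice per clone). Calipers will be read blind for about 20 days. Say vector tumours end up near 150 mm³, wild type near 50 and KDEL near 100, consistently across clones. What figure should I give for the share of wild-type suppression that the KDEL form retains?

Your expression checks are made in culture, and pcDNA3's CMV promoter can be silenced once cells are growing in mice without selection. For that to explain the intermediate KDEL volume, however, the KDEL clones would have to lose expression substantially faster than the wild-type clones. Both use the same promoter and host line, start at matched expression and grow for only about 20 days. Silencing also depends heavily on integration site, so it would tend to produce scatter between clones, whereas your three clones per construct agree. It is an unlikely explanation for this pattern.

**Report that the KDEL form retains about 50% of wild-type suppression.** Wild type reduces volume by 150 − 50 = 100 mm³, and KDEL reduces it by 150 − 100 = 50 mm³, giving 50/100. Equivalently, they inhibit growth by 67% and 33% relative to vector. State that the figure refers to endpoint volume, and calculate its confidence interval with mice nested within clones, since the clones are your independent replicates of each construct.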